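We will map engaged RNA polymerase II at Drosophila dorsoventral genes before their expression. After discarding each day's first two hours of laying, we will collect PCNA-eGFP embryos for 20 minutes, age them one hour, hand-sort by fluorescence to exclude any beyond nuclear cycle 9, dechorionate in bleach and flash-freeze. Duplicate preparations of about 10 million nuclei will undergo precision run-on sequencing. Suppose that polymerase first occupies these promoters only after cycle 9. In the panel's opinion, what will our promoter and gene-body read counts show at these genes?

Precision run-on sequencing detects transcriptionally engaged polymerase. Paused polymerase gives a peak roughly 30–60 nucleotides downstream of the start site, and elongating polymerase gives reads through the gene body. A gene that polymerase has not yet occupied gives neither. These embryos will be 60–80 minutes old when sorting begins, corresponding roughly to cycles 7–9.

The panel considered whether older embryos could supply a false pause signal. They would count disproportionately, since a cycle 14 embryo has about 6,000 actively transcribing nuclei, compared with a few hundred largely silent ones at the intended stage. As a rough estimate, one such embryo in every hundred would contribute a fifth of the nuclei and a larger share of the nascent RNA, which would matter.

Contamination of that order is unlikely with this protocol. Discarding the first two hours of laying clears most eggs that females have retained, which are the main source of overaged embryos, and the 20-minute collection keeps the age range narrow. The remaining embryos are then individually inspected. With PCNA-eGFP, a blastoderm embryo covered in fluorescent nuclei looks very different from a cleavage-stage one, so the embryos that could contribute most are also the easiest to reject. The more plausible miss is an occasional embryo just entering cycle 10, which has only about twice the nuclei of cycle 9 and still transcribes very little. With prompt dechorionation and freezing, such embryos should add at most a trace of signal.

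On the stated supposition, the panel expects both promoter and gene-body counts at the dorsoventral genes to be at or near background in both preparations, with no convincing promoter-proximal peak. Pausing indices calculated from such sparse counts would not be meaningful. The profiles should show genes that have yet to acquire engaged polymerase.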